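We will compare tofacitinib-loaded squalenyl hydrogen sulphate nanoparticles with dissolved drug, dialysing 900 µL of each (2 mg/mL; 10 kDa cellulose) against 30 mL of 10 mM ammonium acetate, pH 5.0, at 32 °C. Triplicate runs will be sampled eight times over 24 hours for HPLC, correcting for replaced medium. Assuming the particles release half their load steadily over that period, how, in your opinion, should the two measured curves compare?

Dissolved drug should rise quickly and plateau near complete recovery, probably within several hours, while the nanoparticle curve should climb almost linearly to a little under 50% at 24 hours.

Tofacitinib, at about 312 Da, readily crosses a 10 kDa membrane that retains the particles, so crossing adds only a modest lag. Each 1.8 mg load gives at most about 58 µg/mL, comfortably soluble at pH 5, with roughly 97% of free drug outside at equilibrium.

Degradation would need to be substantial within a day to distort this comparison. Tofacitinib is mainly vulnerable to alkali and harsher conditions, so losses at pH 5 and 32 °C should be negligible beside the twofold final gap.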